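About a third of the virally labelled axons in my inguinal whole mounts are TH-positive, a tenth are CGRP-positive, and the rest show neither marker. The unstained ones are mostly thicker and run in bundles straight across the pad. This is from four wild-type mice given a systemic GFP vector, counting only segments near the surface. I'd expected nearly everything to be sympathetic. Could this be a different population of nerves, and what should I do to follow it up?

Yes, they are most likely myelinated sensory axons, many just passing through to the skin. Systemic vectors label sensory neurons too, and counting near the surface can overrepresent these bundles.

- Co-stain for neurofilament heavy chain and myelin basic protein alongside GFP. Positive staining would support myelinated fibres.
- Image a pad with the skin attached and follow the bundles. Score axons that branch and end in fat separately from those that leave.
- Check for false negatives by staining cut sections, since antibodies penetrate bundles poorly even near the surface.

To confirm their origin, inject different CTB colours into fat and overlying skin, then examine T11 to L3 DRGs and the sympathetic chain about five days later. Your percentages reflect viral tropism, and some sensory neurons express TH, so the terminals among adipocytes could still be mostly sympathetic. If your vector is AAV9-hSyn, it can underlabel TH and CGRP axons here. This varies between labs, so check what fraction of each class carries GFP, and try EF1α if coverage is poor.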